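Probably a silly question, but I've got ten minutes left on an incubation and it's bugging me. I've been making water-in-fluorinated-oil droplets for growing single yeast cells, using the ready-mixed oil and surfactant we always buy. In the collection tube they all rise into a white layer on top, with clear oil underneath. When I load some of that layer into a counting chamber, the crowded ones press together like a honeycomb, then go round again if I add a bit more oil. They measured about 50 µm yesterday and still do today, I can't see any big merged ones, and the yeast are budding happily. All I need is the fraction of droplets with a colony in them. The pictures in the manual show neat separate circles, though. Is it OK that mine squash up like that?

Yes, that's completely normal. Water is much less dense than fluorinated oil, so the droplets float into a packed white layer and flatten against their neighbours as the oil drains away. The surfactant keeps them separate. Rounding up again with extra oil and holding at 50 µm overnight are just what a stable emulsion does, and the manual's pictures simply show droplets with more room.

For easier counting, add a little of your oil and surfactant mix so they lie in a single layer, then score a few hundred across several fields and divide the number with colonies by the total.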